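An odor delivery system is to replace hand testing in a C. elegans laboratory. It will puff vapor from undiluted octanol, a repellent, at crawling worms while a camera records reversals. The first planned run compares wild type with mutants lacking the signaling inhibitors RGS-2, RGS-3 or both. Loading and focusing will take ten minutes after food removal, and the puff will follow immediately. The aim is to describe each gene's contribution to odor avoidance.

Begin by testing wild type and rgs-3 with undiluted and dilute octanol at 10, 30 and 60 minutes off food, using fresh worms each time.

To see why, write the measured gap as D(c,t) = M(c,t) − W(c,t), where M and W are the mutant and wild-type fractions reversing at dose c and wait t. Matching waits gives a valid D at one point, but that value represents other waits only if D stays constant.

With quinine in C. elegans, it changes. Either single mutant avoids 10 mM poorly at 10 minutes, then avoids it normally and is hypersensitive to 1 mM by 30. The double takes about 45 to 60 minutes.

Worms lacking RGS-3 also have the early defect with undiluted octanol, although the rest of the pattern is unsettled for that odor. If it carries over, this instrument would present a temporary defect as a lasting one.

If D holds steady at both doses, keep one matched wait for rgs-3 and report it with the dose. If the gap appears, closes or reverses beyond sampling noise, run all four strains at both doses at 10, 30, 45 and 60 minutes.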